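Why would two improvements add up to a loss? I've read that enzymes tethered to yeast fat droplets can yield less together than the best one does alone. The probable reason is that there's only so much surface to occupy.

Test strips using one antibody for both detection and capture do something similar. More detector can weaken the line, probably by filling the target's sites before capture. Both look like too many occupants for the available places.

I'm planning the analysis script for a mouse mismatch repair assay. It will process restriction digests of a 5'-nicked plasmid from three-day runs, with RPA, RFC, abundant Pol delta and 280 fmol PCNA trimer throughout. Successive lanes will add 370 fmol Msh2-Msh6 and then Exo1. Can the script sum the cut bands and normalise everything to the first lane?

I'm adding binders while holding their binding partner steady, which can squeeze out the earlier one. PCNA would be the surface, with Msh2-Msh6 crowding Pol delta. My first lane might then be no baseline at all, and real repair could score as no gain.

In budding yeast, a slight excess of Msh2-Msh6 over PCNA nearly erases strand displacement until nuclease is added. PCNA interaction is needed, mispair binding isn't, and competition remains unproven. For mouse, I'll pilot those lanes plus Exo1 without Msh2-Msh6, looking for a fall and recovery. Extra PCNA should reverse any fall. The script will separate the slow, flap-bearing fragment from mature product, and measure Exo1's effect against Msh2-Msh6 alone added to the mix.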